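The splicing index I've been reading about is supposed to reveal which segments of a gene are left out of its RNA. It subtracts the whole gene's change from each segment's change. With mismatched algorithms, the gene's change is overestimated, probably because bright probes are preferred, and ordinary segments appear to be skipped or added.

What I take from this is that a correction is also a measurement. If it doesn't follow the quantity being corrected in the assumed way, it supplies errors of its own.

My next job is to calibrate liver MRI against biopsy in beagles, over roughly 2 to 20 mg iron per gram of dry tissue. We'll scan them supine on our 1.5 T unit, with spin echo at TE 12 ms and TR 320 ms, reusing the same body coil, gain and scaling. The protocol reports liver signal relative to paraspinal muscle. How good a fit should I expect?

Liver is my segment, and muscle is my whole-gene estimate. Muscle is there to remove scanner differences, but we'll have hardly any. I therefore expect the ratio to fall with iron, but perhaps more raggedly than the images warrant, making me underrate the method. The array problem is a bias, cured by processing both levels with one suitable algorithm. Mine would be scatter, and I may be able to omit the correction altogether.

In minipigs, dividing by muscle worsens precision at short TR with stable settings and iron under about 34 mg/g, possibly because muscle's long T1 makes its signal weak. I can only suspect that in dogs. I'll start by fitting ln(biopsy iron) = a + b × S, with S the plain mean from about 10 × 10 mm of uniform liver, and log phantom readings for drift. Then I'll predict each dog from the rest using both measures, and stay with liver alone unless the ratio gives smaller percentage errors.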